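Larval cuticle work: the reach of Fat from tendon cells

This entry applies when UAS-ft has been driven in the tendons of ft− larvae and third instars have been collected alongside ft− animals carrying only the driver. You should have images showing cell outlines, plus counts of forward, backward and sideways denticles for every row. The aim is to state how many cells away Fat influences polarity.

A quick comparison may overstate the reach by counting distant shifts that need no signalling.

1. Express the same UAS-ft in ds− larvae. Without its partner Dachsous, Fat cannot form bridges, which exposes nonspecific changes.
2. Collect driver-only ds− larvae, since each mutant has its own starting pattern.
3. Score (forward − backward)/total per row and larva, working blind to avoid bias.
4. Subtract each mutant's baseline, then subtract the ds− shift from the ft− shift. This isolates signalling if nonspecific effects are similar.
5. Count outward only while the excess is distinguishable from zero across larvae, because relay requires responding intermediates.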